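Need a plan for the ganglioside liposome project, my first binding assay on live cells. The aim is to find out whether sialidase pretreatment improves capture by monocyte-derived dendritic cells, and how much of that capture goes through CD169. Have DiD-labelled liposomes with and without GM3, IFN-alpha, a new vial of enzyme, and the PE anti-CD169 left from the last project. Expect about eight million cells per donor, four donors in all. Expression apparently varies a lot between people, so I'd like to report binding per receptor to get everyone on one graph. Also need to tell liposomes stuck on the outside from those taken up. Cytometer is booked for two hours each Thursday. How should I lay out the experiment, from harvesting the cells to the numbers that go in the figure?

I'll run one donor each Thursday, adding IFN-alpha (1,000 U/ml) on Tuesday to induce CD169. After harvesting without trypsin, I'll give sialidase or mock treatment (starting at 50 mU/ml, 30 minutes, 37°C), wash, and confirm activity with PNA.

Each arm gets unlabelled CD169 blocker (to order) or isotype, then GM3, control or no liposomes for 45 minutes at 4°C or 37°C. Duplicates of 100,000 cells make 48 wells. I'll titrate liposomes beforehand to stay below saturation.

Cold samples estimate surface binding. Warm ones include uptake, which I'll confirm by confocal, since DiD alone can't distinguish them.

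I'll check the leftover antibody's clone. The cell's own sialic acids can mask CD169 from 7-239, so it may undercount mock cells and brighten after sialidase without extra receptor. I'll use the less affected 7D2, checking that both arms stain similarly in these cells.

I'll plot background-subtracted DiD medians, paired by donor, taking isotype minus blocked as CD169-dependent capture. Dividing both arms' cold values by 7D2 PE from separate mock wells gives approximate relative binding per receptor, with beads standardising both channels weekly.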